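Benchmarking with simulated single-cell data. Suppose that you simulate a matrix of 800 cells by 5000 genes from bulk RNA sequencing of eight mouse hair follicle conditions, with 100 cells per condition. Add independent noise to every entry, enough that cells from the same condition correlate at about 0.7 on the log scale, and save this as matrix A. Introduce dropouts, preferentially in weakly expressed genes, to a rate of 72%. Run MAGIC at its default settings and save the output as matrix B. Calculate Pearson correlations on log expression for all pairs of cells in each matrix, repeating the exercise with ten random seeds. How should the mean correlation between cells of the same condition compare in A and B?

My first instinct is to treat A as the truth and expect good imputation to bring B back to about 0.7. But if I imagine that prediction failing while the dropout rate, the eight clusters and the agreement between seeds all look fine, I have to ask what those checks miss. None of them tests whether the variation between cells within a condition survives.

In A, each cell is its condition's bulk profile plus independent noise. A correlation of 0.7 means that roughly 70% of the variance across genes is shared and 30% belongs to the individual cell. MAGIC replaces every entry, including the non-zero ones, with a weighted average over neighbouring cells, and repeated diffusion steps spread that average widely. With no real structure inside a condition, the averaging retains the shared profile and cancels the individual noise.

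How much averaging would matter? As a rough estimate, averaging ten independent cells cuts the noise from 0.3 to 0.03, giving a correlation of 0.7/0.73, or about 0.96. Here diffusion can reach much of each group of 100, and cells average over overlapping neighbours, so even their remaining noise is shared.

Could 72% dropout offset this? It adds considerable noise, but that gets averaged too, and the systematic depression of weak genes is common to all cells in the condition. It might also cause similar conditions to mix, but that would blur the differences between them without making cells within one less alike.

I therefore expect B to be substantially higher than A, probably above 0.95 and often near 0.99, against about 0.7, in all ten seeds. That overshoot reflects smoothing away the cell-to-cell variation in A, so I wouldn't score it as better recovery of A. I would report the departure from 0.7 alongside per-gene variance within conditions, and compare B with the noise-free bulk profiles separately if denoising is the goal.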